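Binding assays count only the sites that they can reach. Cytometry users meet this with HIV envelope protein, where one sugar chain can fend off an antibody to the receptor-binding site. A well-expressed protein then stains so dimly that it may be discarded as poorly made.

Nanoparticle users meet it when a few ligands sit level with a thick polymer brush. Most particles can remain unloaded despite a large excess of binding protein, probably because the brush engulfs the ligands. In both cases, the surroundings conceal a perfectly good site. Keep this in mind when booking work like the following.

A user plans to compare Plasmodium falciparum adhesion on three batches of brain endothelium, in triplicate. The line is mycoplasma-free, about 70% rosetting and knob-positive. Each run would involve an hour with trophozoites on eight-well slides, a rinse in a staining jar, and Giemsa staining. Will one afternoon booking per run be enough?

The timetable depends on whether the binding surface will be exposed on arrival, since an enclosed one gives little signal. Red cells in a rosette probably obstruct the parasite's adhesin as the sugar obstructs the envelope site. All three batches could then appear unable to support adhesion. Our magnetic columns won't help, because purified mature infected cells clump together and fail to bind.

We recommend booking two consecutive days, with endothelium seeded at least 48 hours beforehand. On the first, add 500 µL per well of unpurified rings at 5% parasitemia and 1% hematocrit in heparin-free endothelial medium. They make contact before rosetting begins and mature overnight. On the second, skip the jar, which can dislodge these loosely held cells. Leave the slide face down on supports in warm, bicarbonate-free RPMI for 30 minutes, then fix in 2% glutaraldehyde for an hour. Experience elsewhere is mixed, so compare both starting stages with this wash before reserving the whole series.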